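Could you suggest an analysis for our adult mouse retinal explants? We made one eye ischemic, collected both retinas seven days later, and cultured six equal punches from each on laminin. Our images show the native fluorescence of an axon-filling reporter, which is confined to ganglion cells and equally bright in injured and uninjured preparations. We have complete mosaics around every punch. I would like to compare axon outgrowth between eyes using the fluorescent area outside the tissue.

Apply one thresholding rule to all the mosaics and measure the reporter-positive area outside each punch, as you propose. That is a reasonable measure of axon outgrowth in these images.

Area becomes misleading after ischemia when the label is βIII-tubulin. More Müller cells and astrocytes leave the injured tissue, and some express that protein, so they get scored as axons. Such experiments need a GFAP co-stain and counts of GFAP-negative fibers at a fixed distance. Your signal, however, comes only from ganglion cells in both conditions. Any glia that migrate remain dark and add nothing to the area, so you have no need for that extra work.

1. Code the filenames so that whoever draws the outlines cannot tell which eye supplied the tissue.
2. Exclude detached punches by the same rule in both groups, and record how many you drop.
3. Outline each punch and mask its body, including the blur immediately around the bright edge.
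4. Subtract background and apply the common threshold, provided the acquisition settings were identical. Inspect several overlays to confirm that fine fibers are retained and debris is left out.
5. Multiply the number of positive pixels outside the mask by the area of one pixel, using the entire circumference.
6. Average the punches from each retina, because outgrowth varies widely from piece to piece.
7. Subtract the fellow eye's mean from the ischemic eye's mean for each mouse. Report the average paired difference with its confidence interval, taking the number of mice as your sample size.

You can read a positive difference as greater coverage by labeled ganglion cell axons after ischemia. Keep the conclusion to growth in culture, since this assay does not establish that axons would regenerate in the animal.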